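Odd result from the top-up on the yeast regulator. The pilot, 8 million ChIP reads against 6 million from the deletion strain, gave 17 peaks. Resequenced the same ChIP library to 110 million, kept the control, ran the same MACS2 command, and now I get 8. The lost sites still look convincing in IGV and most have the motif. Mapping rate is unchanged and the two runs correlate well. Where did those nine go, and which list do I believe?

Probably lost to the 18-fold depth imbalance. MACS2 scales your ChIP down to the control, which can lose sites that subsampling keeps. The cause is uncertain, but default duplicate filtering may cap peaks while background keeps rising.

Draw five subsets of about 8 million reads before deduplication (samtools view -b -s 1.07, changing the seed before the decimal) and call each. If the nine consistently return, use that list. For completeness, recall with -p 0.001 --scale-to large --nomodel and --extsize set to your fragment length. Scaling up inflates noise, so keep only peaks consistently passing pairwise irreproducible discovery rate (IDR) analysis at 0.01.

Rerunning the full library with --keep-dup all tests the duplicate explanation. If the nine stay missing, call without the control and compare normalized ChIP and deletion counts there. Sequencing the deletion library to 30 million or more reduces the imbalance.

Meanwhile, trust the eight and treat the nine as probably real. Subsets share their library's artifacts, so confirm by ChIP-qPCR against the deletion strain, especially at tRNAs or highly expressed genes.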